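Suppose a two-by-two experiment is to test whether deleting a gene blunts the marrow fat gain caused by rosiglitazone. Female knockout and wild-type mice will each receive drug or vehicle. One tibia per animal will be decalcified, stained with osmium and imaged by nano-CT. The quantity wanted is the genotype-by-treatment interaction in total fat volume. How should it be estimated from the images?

Begin with what the scanner records, which is the stained fat present at scanning. For an intact bone, write the total as T = P + D, where P lies above the tibia-fibula junction and D below it.

Some tibiae have a ruptured proximal cortex. They read low proximally, with no detectable distal loss. Calling the fractional shortfall f, their total is (1 − f)P + D. If a fraction r of a group is ruptured, and those bones are otherwise typical, then:

Expected group mean = P + D − rfP.

The interaction is the drug effect in knockouts minus that in wild types. Each of its four means carries its own rfP, and these need not cancel. Ruptures among treated knockouts could hide a strong response and imitate protection. Even identical r and f everywhere would shrink a real proximal interaction. The procedure follows from these terms.

1. D contains no sign of the error, so good distal staining proves nothing about T. Before segmenting, inspect all proximal cross-sections, blind to group and with the faint cortex visible. Score broken walls, disregarding vascular canals and sparse stain.
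2. Handling history cannot tell you r. Count it in each group, and by batch, storage and transport.
3. The error sits in P, so measure P and D separately.
4. Estimate f as 1 − (mean ruptured P / mean intact P), matching genotype, treatment and batch where possible. Check the vehicle groups separately, since the shortfall is not established in low-fat bones. Compare D likewise, and keep all distal values if they agree.
5. Among intact bones r is zero, and the error term vanishes.

If any group lacks intact bones, its total is probably underestimated and the interaction stays unresolved. Otherwise, estimate the proximal and total interactions from intact bones, reporting the all-bone fit and regional sample sizes beside them.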